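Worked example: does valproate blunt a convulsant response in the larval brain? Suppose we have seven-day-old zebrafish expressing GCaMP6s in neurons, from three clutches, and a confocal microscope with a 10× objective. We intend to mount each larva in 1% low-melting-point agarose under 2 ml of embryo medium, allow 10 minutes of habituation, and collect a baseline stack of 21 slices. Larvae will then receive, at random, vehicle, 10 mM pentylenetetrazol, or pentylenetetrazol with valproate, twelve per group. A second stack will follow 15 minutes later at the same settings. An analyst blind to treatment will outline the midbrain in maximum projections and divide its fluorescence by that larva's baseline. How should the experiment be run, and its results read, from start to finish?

Each ratio spans 15 minutes, during which bleaching or restraint could shift fluorescence. However, two 21-slice stacks at modest laser power should bleach little, and all groups share the same light exposure and time in agarose. Any drift appears in the vehicle ratio and cannot plausibly create a difference between the randomised groups.

Proceed as planned, balancing clutches across treatments and interleaving the imaging order. Set the gain so that baseline is clearly visible with room for a severalfold increase. After the baseline stack, add equal volumes gently, using one fixed valproate concentration, and take the second stack at 15 minutes. Have the blinded analyst outline matching midbrain regions, subtract background and calculate one ratio per larva.

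Compare the log ratios, twelve per group, with clutch as a blocking factor. Vehicle should sit near 1 and pentylenetetrazol clearly higher. If adding valproate lowers the ratio relative to pentylenetetrazol alone, with a confidence interval excluding no difference, valproate blunts the midbrain calcium response. For illustration, ratios of 1.0, 2.0 and 1.4 would mean 60% suppression.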